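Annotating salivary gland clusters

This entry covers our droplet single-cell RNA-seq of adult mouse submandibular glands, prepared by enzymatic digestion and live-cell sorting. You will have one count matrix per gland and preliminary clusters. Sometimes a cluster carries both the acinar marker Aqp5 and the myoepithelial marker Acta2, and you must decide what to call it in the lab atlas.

1. Suspect doublets whatever the loading chart predicts, because attached neighbors can survive sorting and raise estimates to roughly 30%.
2. Cluster glands individually, since integration can disguise pairs as intermediates.
3. Average the parents' mean normalized profiles to imitate a pair. Correlation with the cluster of at least 0.99, exceeding either parent's, supports doublets.
4. Remove the cluster only if it also has higher counts than both parents, no distinctive markers, and concentrated DoubletFinder calls, because related cells correlate anyway.
5. Confirm co-expression in situ before naming survivors, since these tests are only computational.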